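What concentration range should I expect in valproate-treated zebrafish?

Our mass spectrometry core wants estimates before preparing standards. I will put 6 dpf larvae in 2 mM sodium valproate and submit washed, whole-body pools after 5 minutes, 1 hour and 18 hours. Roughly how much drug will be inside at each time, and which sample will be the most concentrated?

Best answer: Budget for something like 15, 50 and 15 µM, making the one-hour pool the highest of the three. You might expect a steady climb toward 2 mM, but valproate is mostly ionized and enters poorly. Larvae this age can also eliminate drugs, and their levels can fall overnight without any change in the bath. Ask for larval-matrix standards equivalent to 2–200 µM in tissue, allow for extraction dilution, and do not pre-dilute the overnight sample. Results vary from lab to lab and with dose, so verify these estimates with a small pilot.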